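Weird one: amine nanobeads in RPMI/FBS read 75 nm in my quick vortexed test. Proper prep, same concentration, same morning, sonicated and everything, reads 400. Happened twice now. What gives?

My bet is the sonication itself, assuming you do it after the beads are in RPMI/FBS. It can aggregate aminated polystyrene even at settings that suit plain or carboxyl beads, possibly because heat and cavitation denature serum proteins, which then bridge the beads. Vortexing alone usually leaves them mostly single at first, even though they have little net charge in medium.

Split one vortexed prep, sonicate half, and read both immediately and after your usual prep time. Run sonicated bead-free medium alongside. If only the sonicated half grows, you have your answer, and large particles in the blank point to protein aggregates or debris from a worn tip. If both halves grow on standing, your quick test simply caught them early.

If neither grows, look at the order of addition. Beads that meet serum-free RPMI or PBS first can clump in the salt before protein protects them. And if you already sonicate only the aqueous stock, measure that before and after, since overheating or a dirty probe could be spoiling it.

Next time, vortex the stock in water, giving it a few minutes in a cool bath only if DLS says it needs it. Add it to complete medium while mixing, and don't sonicate again. If 75 nm is near the expected size, with a PDI around 0.2 or lower, make the quick method your proper prep. Even vortexed amine beads can clump slowly at 37 °C, so prepare them just before dosing and remeasure after your full exposure time.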